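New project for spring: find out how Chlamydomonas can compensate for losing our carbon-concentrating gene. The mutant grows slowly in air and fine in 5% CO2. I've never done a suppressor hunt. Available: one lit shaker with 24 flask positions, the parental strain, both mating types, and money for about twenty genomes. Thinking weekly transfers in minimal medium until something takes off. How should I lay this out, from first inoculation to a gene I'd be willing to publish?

I'd run 18 mutant lines in air, three parental lines in air, and three mutant lines in 5% CO2 if you can gas them (otherwise, more parentals). The controls reveal general culture adaptations, so transfer them for just as long, even if they look unchanged. Start each line from a separate colony, grow mutant starters in CO2, and archive the founders.

Use 50 mL of minimal medium at about 25°C and 100 µmol photons per square meter per second. Transfer at least a million cells weekly, diluting only as much as they regrow. Also plate about ten million cells per starter on minimal agar in air, which may yield suppressors sooner. If nothing improves within two months, try UV mutagenesis.

Keep one clone per improved line, retest after growth in CO2 to exclude acclimation, and check the original lesion. Backcross to the mutant in the opposite mating type, which you should build now. Tetrads segregating 2:2 indicate a single locus.

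Spend two genomes on the mutant parents, twelve on paired fast and slow progeny pools from six suppressors, four on the parental founder and a clone from each of its three evolved lines, and two on CO2 controls or further isolates. Subtract each founder's variants. Genes also mutated in the evolved parentals are probably flask adaptations. Prioritize linkage over recurrence, since flask adaptations recur too, and group the remaining candidates by pathway, because independent suppressors may hit different genes.

To publish, recreate the allele in the original mutant or reverse suppression with the wild-type gene, ideally with two independent alleles. Then measure inorganic carbon affinity to distinguish restored carbon concentration from a bypass.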